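**Study guide: large losses, small effects**

A response that approaches its maximum early tells you little about how much of its source remains. Much can be lost before the measurement moves.

Consider mice with a receptor gene deleted in some neurons. A brain region can stain almost normally for the RNA and support normal behaviour while many cells lack receptor currents. Positive cells probably mask negative ones, and may be enough for the tasks. Any such forgiving readout understates loss.

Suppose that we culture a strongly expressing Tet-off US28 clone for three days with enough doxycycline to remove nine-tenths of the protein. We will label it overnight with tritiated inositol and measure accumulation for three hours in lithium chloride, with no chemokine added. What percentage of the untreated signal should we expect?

This plan also reads a depleted component through its consequences:

| Mouse | Cell line |
|---|---|
| Neurons lose receptors | Doxycycline lowers US28 |
| Some neurons still work | Some US28 remains |
| Behaviour is preserved | Signalling is largely preserved |

A prediction of 10% will therefore be too low, and the result could be mistaken for failed repression. The match is only in pattern: mosaic loss calls for single-cell recordings, whereas here you need an expression curve.

Expect about 50%, a figure particular to US28 and based on limited evidence. Even without ligand it behaves as if it has many spare receptors, probably because little is needed to saturate the pathway. Strong signalling can persist below the blot's detection limit. Test zero and 1–1000 pg/ml doxycycline, quantify protein against diluted lysate, and subtract receptor-negative background. Plot remaining signal against remaining protein, and read your prediction from that curve.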